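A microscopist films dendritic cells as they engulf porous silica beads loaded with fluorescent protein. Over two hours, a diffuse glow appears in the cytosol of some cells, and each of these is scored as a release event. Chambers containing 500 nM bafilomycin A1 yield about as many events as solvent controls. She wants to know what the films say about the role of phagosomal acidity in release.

No channel in these films reports pH. Suppose release begins once acidity passes a trigger level, T. Control phagosomes reach A and treated ones reach a lower level, a. Equal counts follow if there is no trigger, but also if A > a > T. Even 500 nM bafilomycin can leave some acidification, so the films suggest only that strong acidity is unnecessary.

Separating these explanations requires observing a and lowering it further. Film matching pHrodo beads, scoring only internalised ones, and calculate (treated intensity − initial intensity)/(control intensity − initial intensity) throughout. This gives the remaining response. Actual pH requires ionophore calibration in known buffers.

Then film release in parallel with solvent, bafilomycin and ammonium chloride, maintained at the lowest concentration that flattens the pHrodo trace. Confirm that the base spares cargo fluorescence, and dilute the cargo to learn what loss you could see.

Release despite verified neutralisation by both agents makes acidification dispensable at that sensitivity. Inhibition by the base alone suggests a mild trigger, although swelling or altered trafficking could also explain it. Findings vary between laboratories, so check your own cells.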